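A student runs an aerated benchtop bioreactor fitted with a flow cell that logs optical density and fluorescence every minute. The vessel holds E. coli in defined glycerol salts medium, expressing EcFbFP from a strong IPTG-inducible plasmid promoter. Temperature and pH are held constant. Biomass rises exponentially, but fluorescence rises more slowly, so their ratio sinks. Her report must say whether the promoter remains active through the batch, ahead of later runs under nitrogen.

Question 1. Her essential first step is to repeat the run with a matched GFP or YFP strain. Why, and how?

Answer. A sinking ratio cannot separate promoter behavior from reporter behavior, however often it is logged. Strongly produced EcFbFP, like PpFbFP, can decline per unit biomass in minimal medium under an unchanging promoter, particularly on glycerol. Degradation is one cause, and insufficient flavin may be another. She should build the benchmark and an iLOV replacement with identical promoter, plasmid and host. All strains need the same medium, several IPTG concentrations spanning about 0.01 to 10 mM, and oxygen so that the benchmark matures.

Question 2. How should she process the logs?

Answer. She records flavin fluorescence with 450 nm excitation and 495 nm emission, then subtracts a nonexpressing culture's fluorescence/OD from each ratio to get c. This matters especially for iLOV, which is about eight times dimmer than EGFP. For each run, she picks the period when ln(OD) rises linearly and fits μ, comparing strains for burden. The slope of ln(c) during that period is s, and c(μ + s) gives net fluorescence production per biomass. Thus s ≈ 0 signals steady state, s ≈ −μ signals no net production, and s < −μ demands some loss besides dilution.

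Question 3. What can she conclude, and what comes next?

Answer. She can blame the promoter only when the benchmark shares the trend. Otherwise, she should immunoblot equal biomass from three exponential-phase samples. Diminishing protein suggests degradation or slower synthesis, whereas persistent protein with fading fluorescence suggests missing cofactor. She should adopt iLOV if it tracks the benchmark, or find conditions where the profiles coincide. Her own comparison matters because the drift is documented only narrowly, in one strain over about one doubling. For the nitrogen runs, iLOV will glow, but its accuracy needs confirming against mRNA.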